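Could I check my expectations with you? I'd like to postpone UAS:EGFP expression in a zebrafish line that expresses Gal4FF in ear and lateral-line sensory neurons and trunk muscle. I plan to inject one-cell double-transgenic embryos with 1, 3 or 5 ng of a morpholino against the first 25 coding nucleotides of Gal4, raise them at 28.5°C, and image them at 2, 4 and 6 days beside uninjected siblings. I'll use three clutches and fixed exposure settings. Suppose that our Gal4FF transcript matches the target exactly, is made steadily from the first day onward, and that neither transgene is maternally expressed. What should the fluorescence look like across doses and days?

The morpholino should block translation of Gal4FF while leaving its transcript in place. Because you supply a fixed amount and the embryo keeps making message, repression should weaken as the morpholino is diluted by growth and lost. Gal4FF can then accumulate and activate the UAS, with visible EGFP following some hours later. With an exact match and no maternal Gal4FF or EGFP, there is no preformed protein to bypass the block.

One concern is that a little escaping Gal4FF could be amplified into substantial EGFP. That may well make 1 ng leaky, but erasing the delay altogether would require poor knockdown at every dose. This is unlikely with several nanograms of a matched start-site morpholino present before transcription begins. Conversely, morpholinos are stable and can persist in cells that stop dividing early, including these neurons and muscle fibres. However, their effect usually fades over roughly three to five days, so persistence is more likely to leave the highest dose dim than to prevent recovery. Toxicity could also reduce fluorescence, but it would need to remove or seriously retard the expressing cells. Your doses are moderate, and damage on that scale should be apparent in the larvae.

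I would expect a reversible, dose-dependent delay. Uninjected siblings should be bright in the sensory neurons and trunk muscle throughout. At 2 days, injected fish should be dark or much dimmer, with any signal most likely at 1 ng. At 4 days, the 1 ng group should show substantial recovery, the 3 ng group weaker expression and the 5 ng group little or none. By 6 days, the lower doses should be approaching controls, while 5 ng should be recovering but may still lag. Those timings are rough and may differ between neurons and muscle, but expression should return in its usual pattern, lowest dose first.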